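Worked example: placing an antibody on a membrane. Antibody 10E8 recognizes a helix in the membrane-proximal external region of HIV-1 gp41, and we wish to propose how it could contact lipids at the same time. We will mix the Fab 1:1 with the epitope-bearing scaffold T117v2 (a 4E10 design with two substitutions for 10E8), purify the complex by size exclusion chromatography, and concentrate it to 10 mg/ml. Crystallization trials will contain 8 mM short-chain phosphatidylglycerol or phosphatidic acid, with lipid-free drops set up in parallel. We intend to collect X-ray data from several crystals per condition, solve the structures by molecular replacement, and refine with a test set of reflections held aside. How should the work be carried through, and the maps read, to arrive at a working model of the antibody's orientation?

If the final orientation were wrong despite good refinement statistics and clean lipid-free maps, the cause would probably be something those checks cannot see. The scaffold is one candidate, since it is present in every crystal and might impose an unnatural epitope geometry. To matter, it would have to shift the helix or the heavy-chain CDR3 substantially relative to the Fab. That is unlikely, because the scaffold presents the helical conformation these antibodies recognize, and a complex that survives size exclusion indicates a good fit. Superposition on the known peptide-bound 10E8 structure tests this directly. Agreement within roughly 1 Å would be ample for an approximate orientation.

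A second candidate is a lipid site created by crystal packing or by the scaffold. This is plausible for an individual weak site at 8 mM lipid, but it can be recognized by inspecting symmetry mates and retaining only sites formed by the antibody and genuine epitope residues.

The work can therefore proceed as planned. Keep lipid in the cryoprotectant, and refine the protein before adding ligands, using the same test reflections for isomorphous datasets. Look for difference density at about 3 sigma that recurs across crystals, is absent without lipid, and has sensible phosphate contacts. Confirm it with omit maps, and compare it against buffer ions and glycerol as alternative assignments. Build only the ordered atoms, since the acyl tails will probably be largely invisible.

Then replace the scaffold with the superposed gp41 helix and place a membrane plane through the accepted headgroups. Two sites leave rotation about their connecting line undetermined, so also require that the hydrophobic CDR3 tip and the helix's membrane-facing residues enter the interface, that the transmembrane segment points inward, and that the Fab body stays clear. The likely outcome is a tilted Fab with a light-chain surface beside the headgroups. This is a sound working model, with an approximate angle, that can be tested by mutating the lipid-contacting residues.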